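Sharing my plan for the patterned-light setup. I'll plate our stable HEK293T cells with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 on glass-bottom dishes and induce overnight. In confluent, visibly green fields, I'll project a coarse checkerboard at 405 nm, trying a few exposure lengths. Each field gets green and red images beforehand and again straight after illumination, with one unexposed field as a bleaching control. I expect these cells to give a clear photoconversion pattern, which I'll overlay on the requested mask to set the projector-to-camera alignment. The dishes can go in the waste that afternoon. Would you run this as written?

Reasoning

The pattern depends on what happens to PhoCl after it absorbs violet light. Illumination converts the green chromophore to a red form and cleaves the backbone. The small chromophore-bearing fragment then dissociates and loses its fluorescence, so the red signal is transient and may be dim. That would matter for imaging hours later, but dissociation takes minutes and these images follow immediately. The loss of green also persists until new protein is made and matures, giving a second record of where the light landed.

Converted protein can diffuse, and released Cre can enter the nucleus, but both remain within the exposed cell. Edges may therefore blur by about a cell width, which is small against a coarse checkerboard. Confluence leaves few gaps, and cells will barely move between images. Leaky Cre activity and the delay before recombination are irrelevant because no downstream reporter is being read.

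On the detection side, uneven expression could disguise the squares, but dividing each green image after exposure by its starting image removes most of that variation. Visibly green fields establish that there is enough protein, the exposure series addresses the unknown dose, and the unexposed field measures bleaching from imaging. Any bleaching by the projector itself would mark the same squares and still serve for alignment. Delayed phototoxicity hardly matters in dishes discarded that afternoon.

Yes, this can be run as written, and a usable pattern is very likely. Expect it to be clearest as darkened squares in the green ratio image, with any red gain as confirmation.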